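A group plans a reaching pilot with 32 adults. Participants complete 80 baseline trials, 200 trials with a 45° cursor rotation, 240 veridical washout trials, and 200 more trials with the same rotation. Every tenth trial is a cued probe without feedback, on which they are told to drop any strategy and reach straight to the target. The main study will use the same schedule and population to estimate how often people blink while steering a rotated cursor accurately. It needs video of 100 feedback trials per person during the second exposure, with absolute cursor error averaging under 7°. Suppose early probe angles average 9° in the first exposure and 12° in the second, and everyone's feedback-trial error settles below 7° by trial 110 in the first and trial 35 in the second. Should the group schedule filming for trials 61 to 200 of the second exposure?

Trials 61 to 200 give me 140 trials, of which 14 are probes without feedback. That leaves 126 to supply the 100 required, so the window is long enough provided people are accurate through most of it. The slowest participant settles below 7° by trial 35 of the second exposure, 26 trials before filming starts. The first exposure took until trial 110, but the main study repeats the whole schedule, including washout, so I can expect the same faster relearning.

What do the probes tell me? Their early average rises only from 9° to 12°, which suggests that much of the improvement comes from recalling an aiming strategy, with little change in implicit adaptation. That would matter for a claim about how people relearn. Here, though, the target is blinking during accurate steering of a rotated cursor, and someone who aims deliberately is still doing that. Mental effort can affect blinking, but that effort belongs to the task being measured.

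The probes could also disturb the reaches that follow them, since people must drop their strategy and then pick it up again. However, the pilot contains the same interruptions, and its feedback errors settle below the limit anyway. Even if every trial immediately after a probe were unusable, I would still have 112. Fatigue late in a 720-trial session is covered in the same way, because the pilot runs just as long.

My remaining doubt is that 32 people cannot represent every learner, and the main study may include someone slower. Counting back from the end, a person could settle as late as trial 89 and still provide 100 feedback trials. That is about two and a half times as long as the slowest pilot participant needed, so I expect such cases to be rare. Starting later would only give away spare trials, while starting much earlier would add reaches made during relearning.

I am confident the window is adequate, and I would schedule filming for trials 61 to 200 as proposed.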